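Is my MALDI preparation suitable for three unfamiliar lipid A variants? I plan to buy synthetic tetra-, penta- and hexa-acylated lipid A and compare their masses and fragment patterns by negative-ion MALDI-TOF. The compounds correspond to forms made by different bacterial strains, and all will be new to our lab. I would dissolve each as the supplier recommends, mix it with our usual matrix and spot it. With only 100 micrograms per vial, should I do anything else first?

Lipid A spectra usually begin with bacterial lipopolysaccharide, in which the lipid is attached to a core sugar chain and often an O-antigen. Mild acid cuts it free before analysis. That cleavage is where an unfamiliar strain can cause trouble, since conditions that suit several strains can fail on another, at least in Burkholderia pseudomallei. Someone starting from a new strain's LPS should therefore check for loss of the intact material on a silver-stained gel, and raise the acid and SDS if it remains.

Your compounds are synthetic, so they arrive as free lipid A. There is no polysaccharide to remove, whichever strain each structure was modeled on. A gel would have no ladder to lose, and heating in acid would only consume your small supply and risk removing phosphate or acyl chains. Acyl loss would blur the very differences you are paying for.

Go ahead as you planned. Dissolve each compound as directed, calibrate over the expected mass range, and spot all three with the same matrix beside a matrix blank.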